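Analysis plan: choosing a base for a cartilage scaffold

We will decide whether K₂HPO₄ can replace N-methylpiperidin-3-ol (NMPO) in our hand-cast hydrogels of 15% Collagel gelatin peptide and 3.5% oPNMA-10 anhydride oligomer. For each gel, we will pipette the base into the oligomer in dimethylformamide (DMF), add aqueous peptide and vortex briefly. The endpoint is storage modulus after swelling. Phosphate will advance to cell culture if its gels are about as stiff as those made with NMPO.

The peptide goes in last, with only a brief vortex, and that treats the two bases unequally. NMPO works well in this order, but K₂HPO₄ gives weaker gels than it does when first mixed with the peptide. As drafted, the screen could reject a base that is capable of matching NMPO. The plan is therefore amended as follows.

1. For each phosphate gel, we will add 40 µL of 0.87 M K₂HPO₄ to 160 µL of 37.5% (w/v) aqueous peptide. A white precipitate is expected.

2. We will mix thoroughly for at least 30 s and continue until the liquid is clear. The fairness of the screen depends most on this step, so no cloudy sample will receive oligomer.

3. We will add 200 µL of 7% (w/v) oligomer in DMF last, shake for 5 s and leave the gel to set in a flat-bottomed glass vial. The final mixture contains 15% peptide, 3.5% oligomer and 87 mM phosphate.

4. We will cast the NMPO reference gels as originally planned, since either order gives comparable stiffness with that base.

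5. We will allow the phosphate gels about three times as long to set. They need roughly seven minutes to reach a storage modulus of 1 kPa at 20 °C, so slower setting will not be scored as failure.

6. All gels will dry for two days at ambient conditions and one day at 600 mbar, and will then be washed in phosphate-buffered saline for three days.

7. We will measure all swollen gels with the same instrument settings and report the mean and spread for each base, together with its order of addition.

The decision to take phosphate into cell culture will rest on how the gels cast from a clear premix compare with the NMPO reference.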